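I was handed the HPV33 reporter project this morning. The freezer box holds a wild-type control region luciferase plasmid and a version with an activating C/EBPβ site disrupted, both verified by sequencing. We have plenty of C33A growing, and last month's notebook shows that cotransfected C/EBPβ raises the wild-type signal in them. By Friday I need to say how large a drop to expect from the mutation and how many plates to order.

First I must establish that these cells support activation through the site. I'll pilot both plasmids in C33A and HeLa together, adding keratinocytes if available, with a known activating-site mutant as the control.

My forecast for C33A is a mutant/wild-type ratio near 1, even if HeLa gives about 0.25. C33A's shortage of the SWI/SNF ATPases BRM and BRG1 is a possible, untested reason. Last month's overexpression response could be indirect, so it settles nothing, and more plates cannot reveal an absent effect. Labs disagree on this pattern, so I'll check my pilot before ordering.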